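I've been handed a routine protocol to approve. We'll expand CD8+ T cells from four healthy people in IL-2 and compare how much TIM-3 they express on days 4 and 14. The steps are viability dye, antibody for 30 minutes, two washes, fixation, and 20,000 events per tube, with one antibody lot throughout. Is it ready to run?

Reading down the steps, I find nothing that opens the cells before the detecting reagent is washed away. When something has to cross a barrier and can't, its target seems scarce, most of all in the best-shielded sample. I'm reminded of an oily insecticide that looks inactive on citrus psyllids until surfactant is added, probably because it needs help getting through their wax.

Here the plasma membrane shuts out the antibody, and the best-shielded sample is known to be day 14. Late effectors keep much of their TIM-3 inside, so the surface level can go down while the total goes up. We could report a loss where there's a gain.

I'll send it back with a total-protein arm added. Each sample gets split, and both halves are surface-stained, fixed in 2% paraformaldehyde and permeabilised. Only one gets a second 30-minute stain. We'll need a fixable viability dye, negative cells to titrate that second stain, and lysate blots to validate it. Each donor's surface and total changes will be reported side by side.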